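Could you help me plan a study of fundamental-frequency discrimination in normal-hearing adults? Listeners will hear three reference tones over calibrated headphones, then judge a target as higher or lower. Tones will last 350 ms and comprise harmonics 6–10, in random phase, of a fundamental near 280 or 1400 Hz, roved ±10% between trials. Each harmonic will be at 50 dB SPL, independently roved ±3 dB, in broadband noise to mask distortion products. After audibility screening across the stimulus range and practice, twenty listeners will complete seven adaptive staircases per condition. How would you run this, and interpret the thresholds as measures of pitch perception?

Selecting harmonics 6–10 also creates spectral edges that move with the fundamental, and between-trial roving leaves that cue available within a trial. To flatter thresholds, though, an edge must be more discriminable than the pitch. At 280 Hz, these harmonics give a clear pitch. At 1400 Hz, the edges lie near 8.4 and 14 kHz, where single-component frequency discrimination is poor, and your level rove further blurs timbre cues. Edge tracking is therefore unlikely to dominate.

The noise masks wanted components as well as distortion products, and headphone placement alters high-frequency levels. Your screening should handle both if done in the noise, up to about 16 kHz. Random phase also weakens envelope cues, which suits your purpose.

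I would run it as planned, with counterbalanced conditions, feedback and three-down, one-up staircases targeting 79% correct. Start near a 10–20% difference, use multiplicative steps, keep targets within the screened range, and take geometric means of the last six reversals and then across runs. Interpret the results as fundamental-frequency discrimination thresholds, expecting roughly 1% or less at 280 Hz and several percent at 1400 Hz. They are reasonable measures of pitch acuity, although they do not identify the neural code.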